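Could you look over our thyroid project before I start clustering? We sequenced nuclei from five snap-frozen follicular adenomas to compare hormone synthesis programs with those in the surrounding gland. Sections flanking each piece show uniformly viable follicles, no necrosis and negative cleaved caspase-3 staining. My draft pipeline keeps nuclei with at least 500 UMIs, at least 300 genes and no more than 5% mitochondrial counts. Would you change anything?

Go ahead with those settings. A 5% cap becomes risky when a tumor was dying inside the patient, because mitochondria-rich profiles can then include much of the neoplastic population. Your flanking sections show viable tissue without necrosis or apoptosis, so that concern does not apply. High values here most likely mean cytoplasmic carryover or handling damage.

Correct ambient RNA, remove doublets, apply your count floors and drop nuclei whose mitochondrial UMIs exceed 5% of their total. Review the losses per library as you normally would, then normalize, cluster and compare the follicular cells.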